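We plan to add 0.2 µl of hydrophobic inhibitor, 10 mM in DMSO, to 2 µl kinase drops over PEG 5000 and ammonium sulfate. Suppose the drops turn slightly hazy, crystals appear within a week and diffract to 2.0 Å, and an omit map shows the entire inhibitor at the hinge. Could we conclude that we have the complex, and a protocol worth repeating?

Your method sends a poorly water-soluble compound into a mixture where its solvent is too dilute to help much. Material can separate under those conditions, and the haze might be a little inhibitor. To defeat the experiment, however, precipitation must either prevent growth or leave too little ligand to occupy the site. When it blocks growth, a stock made in Cremophor EL, ethanol and PEG 400 can rescue the drops.

In your scenario, neither failure has occurred. Crystals have grown, and a map calculated without the inhibitor in the model shows it bound. So yes, you could conclude both. DMSO should stay wherever it already delivers ligand-bound crystals. Refine the structure and set further drops exactly as before.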